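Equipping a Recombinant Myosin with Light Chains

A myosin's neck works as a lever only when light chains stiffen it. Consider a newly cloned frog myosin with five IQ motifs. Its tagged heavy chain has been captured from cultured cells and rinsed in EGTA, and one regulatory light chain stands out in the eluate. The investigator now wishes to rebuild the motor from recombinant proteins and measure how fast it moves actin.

An eluate records which partners survive rinsing. Adjacent motifs may prefer different chains, and calmodulin can be undetectable after EGTA washes although it is the working motor's majority partner in EGTA. Assigning all five sites to the survivor is therefore unsafe.

Begin by comparing captures in 1 mM calcium and 1 mM EGTA against a construct without IQ motifs. Retain candidates from either, and always include calmodulin. Coexpress them with the heavy chain, and purify with free calmodulin present.

Next comes the most informative step. Titrate each chain, alone and together, into calcium-free gliding assays, covering about 0–10 µM calmodulin. Fit rising curves to

v = v0 + (vmax − v0)C/(EC50 + C),

where C is the added concentration, v0 the unsupplemented speed, vmax the plateau and EC50 the concentration giving half the gain. Rescue suggests vacancies. If surplus regulatory chain lowers the calmodulin plateau, competition is likely, so provide it through coexpression alone and keep calmodulin saturating.

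How widely this behavior occurs is uncertain. A fully occupied motor that ignores additions needs no supplement.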